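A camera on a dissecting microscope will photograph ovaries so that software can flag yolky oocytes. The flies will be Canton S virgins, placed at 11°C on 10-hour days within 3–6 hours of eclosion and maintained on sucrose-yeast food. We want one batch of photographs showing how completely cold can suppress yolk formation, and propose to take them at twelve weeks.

Take the photographs at three weeks instead. The software's tally reflects the ovaries on dissection day, so it shows maximum suppression only if that day falls when yolk is rarest. Even in unbroken cold, incidence goes from roughly half at weeks 1–2 to below one in ten at week 3, back to half at weeks 6–9, and to around 70% at week 12. Other backgrounds need their own series of dates, since w1118, for example, never dips. For this single Canton S batch, book day 21.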